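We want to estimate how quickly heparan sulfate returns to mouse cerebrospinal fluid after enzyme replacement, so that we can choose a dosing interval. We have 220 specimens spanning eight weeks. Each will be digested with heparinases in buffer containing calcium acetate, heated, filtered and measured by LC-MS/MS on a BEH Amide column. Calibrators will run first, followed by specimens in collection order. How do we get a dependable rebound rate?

Each concentration comes from a peak area divided by an internal standard area. Isomeric disaccharides share a mass, so when separation weakens, the ratio becomes (target + intruding isomer) / standard. If overlap grows during your sequence, later weeks can read high and distort the rebound.

The rate therefore depends on preserving separation. Heating stops heparinases, but dissolved calcium survives both heat and ultrafiltration, and BEH Amide reportedly deteriorates quickly with such digests unless EDTA is present.

Once digestion finishes, bring specimens, calibrators and blanks, already containing internal standard, to 2.5 mM EDTA. For digest volume V and stock concentration C in mM, the balance Cv = 2.5(V + v) gives the addition v = 2.5V/(C − 2.5). A 57 µL digest takes 3 µL of 50 mM stock.

Heat sealed at 95 °C for 10 minutes, centrifuge, and filter through 30 kDa regenerated cellulose, since polyethersulfone and polypropylene plates can leach PEG-like polymers. Add an equal volume of acetonitrile.

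The protection is anecdotal and calcium's role is presumed. Randomize injections and confirm steady isomer resolution in a recurring pool before fitting the rate.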